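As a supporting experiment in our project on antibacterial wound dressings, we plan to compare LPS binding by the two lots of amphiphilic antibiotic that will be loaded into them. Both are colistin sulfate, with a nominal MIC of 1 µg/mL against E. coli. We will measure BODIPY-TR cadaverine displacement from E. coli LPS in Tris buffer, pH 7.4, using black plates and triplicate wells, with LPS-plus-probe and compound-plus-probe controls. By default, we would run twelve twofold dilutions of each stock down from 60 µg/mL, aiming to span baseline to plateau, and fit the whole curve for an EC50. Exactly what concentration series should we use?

Twelve twofold dilutions from 60 µg/mL end at about 0.03 µg/mL. With colistin sulfate at roughly 1,300 to 1,400 g/mol, that spans about 45 µM to 0.02 µM. The MIC is only a loose guide to this range, since displacement depends on the amounts of LPS and probe in the well. Assuming a customary LPS concentration of around 10 µg/mL, binding sites should be in the low micromolar range, and the recalled midpoint for polymyxins in this assay is of order 1 µM. The series would then extend more than tenfold on either side.

On its way to the well, some colistin will stick to tips and plastic. The fractional loss is greatest at the lowest concentrations, which mainly define the baseline. Losses near the midpoint could shift the absolute EC50 somewhat, but two lots of the same salt, handled identically, should shift together, preserving the comparison.

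Once in the well, an amphiphile could form micelles that take up the probe and distort the upper plateau. Colistin is highly charged and water-soluble, however, and self-associates at concentrations far above 45 µM. Any direct effect on fluorescence would also appear in the compound-plus-probe controls. The accompanying sulfate, at about 0.1 mM at most, is too dilute to alter binding appreciably in ordinary Tris buffer.

The released probe then brightens until displacement saturates, with the LPS-plus-probe wells anchoring the baseline. Twofold spacing should place several points on the rise, enough for a supporting comparison in triplicate.

There is little risk that the default will miss or distort the curve, so it can be run as planned for both lots: 60, 30, 15, 7.5, 3.75, 1.88, 0.94, 0.47, 0.23, 0.12, 0.059 and 0.029 µg/mL as final well concentrations, fitting the whole curve.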